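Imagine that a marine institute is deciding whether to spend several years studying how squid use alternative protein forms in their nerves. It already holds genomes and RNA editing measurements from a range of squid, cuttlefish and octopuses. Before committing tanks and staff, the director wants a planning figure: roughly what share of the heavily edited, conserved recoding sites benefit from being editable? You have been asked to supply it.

A site that merely makes up for a missing G should accept genomic G at least as fast as a neutral site does. That gives you something to test. Writing off ancestral restorations could distort the director's figure, because yesterday's tolerance of G fits useful editing equally well.

So take all the sites, and infer ancestral editing without the species whose substitutions you are counting. Find the recoding-to-synonymous ratio among sites edited below 5%. Multiply it by the synonymous count above 10%. This caps the strong recoding sites that prefer A, assuming weak sites prefer A and stronger unwanted editing is purged at least as well.

Give that class the background nonsynonymous A-to-G rate, give the remainder the synonymous rate, and simulate total substitutions. Are real ones significantly scarcer? Then set aside a growing share of strong recoding sites as never substituting until the median matches. That share is your planning figure, although it names no targets.

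Laboratories disagree about whether replacement is suppressed at all. Before anyone budgets, recalculate with other species and, separately, other ancestral editing rules.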